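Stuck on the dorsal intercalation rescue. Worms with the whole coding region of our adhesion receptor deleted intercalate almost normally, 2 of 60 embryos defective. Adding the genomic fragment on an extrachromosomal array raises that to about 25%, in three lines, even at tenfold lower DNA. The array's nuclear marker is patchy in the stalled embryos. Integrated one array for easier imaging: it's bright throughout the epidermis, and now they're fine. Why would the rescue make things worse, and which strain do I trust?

Mosaicism is the likeliest cause. Extrachromosomal arrays get lost during divisions, leaving cells with the receptor beside cells without it. Because junctions compete, that adhesion mismatch could stall intercalation when uniform presence or absence doesn't. Overexpression fits poorly, since dilution didn't help and the bright integrant is fine.

Trust the deletion for what uniform loss does, without calling the receptor irrelevant, and use the integrant for imaging after outcrossing about four times. It can't demonstrate rescue, though, with so little defect to correct.

To check, add a junction marker such as DLG-1::GFP and score whether stalls fall where marker-positive and marker-negative cells meet. Include the flanking seam cells, and score each arrangement separately, since pooling dilutes effects. Then cross an unintegrated array into the integrant, where supplying every cell with receptor should suppress stalling. If it doesn't, revisit dosage with a single-copy insertion. Freeze the patchy lines, as they may be your best evidence of function, though they can't prove that natural differences in receptor drive intercalation.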